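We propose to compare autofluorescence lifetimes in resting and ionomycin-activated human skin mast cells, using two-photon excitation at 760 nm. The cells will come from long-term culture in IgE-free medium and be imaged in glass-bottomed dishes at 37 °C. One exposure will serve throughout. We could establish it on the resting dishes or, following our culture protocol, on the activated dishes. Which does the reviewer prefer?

A shared exposure sets a floor on usable signal, so I checked whether either group could fall beneath it. That happens when settings are tuned on strong examples and then imposed on weaker ones. In metabolite mass spectrometry, an intensity filter that passes a compound's main ion can erase the fainter companions needed to establish its mass.

Your protocol would invite this trouble in living dermis. There, short-lifetime cells are roughly 2.5 times brighter than long-lifetime cells, so calibrating on them risks undercounting the others.

Your cultures, however, are unsensitized, and under those conditions the familiar order holds. Resting, long-lifetime cells are about 1.4 times brighter than activated ones, so the protocol already calibrates on the dimmer group. Take the second option: fix the power, choose an exposure that gives good decay fits in the activated dishes, and apply it to both.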